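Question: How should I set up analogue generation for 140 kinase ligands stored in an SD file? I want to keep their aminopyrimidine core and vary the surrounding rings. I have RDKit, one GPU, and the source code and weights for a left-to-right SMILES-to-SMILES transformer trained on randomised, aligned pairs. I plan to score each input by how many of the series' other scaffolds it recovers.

Best answer: Between your file and the model lies a choice that is easy to leave to a default. One object can be written in many orders, and you want one part of it treated differently from the rest.

When training inputs and targets often begin alike, a model that writes sequentially probably learns to copy the beginning and make its changes later. Order then acts as an instruction about what to keep.

RDKit's default canonical SMILES often begin in a substituent. You would risk protecting an outer ring while exposing the aminopyrimidine to edits, and so missing scaffolds that the model could have found.

Write the core first. Match it with a substructure query, shuffle the numbering repeatedly with RenumberAtoms, and write each version with canonical=False. Compare the matched atoms with _smilesAtomOutputOrder and keep one string per ligand that opens with the core. If branches always interrupt it, take the string that completes it soonest.

Since you have the code, also supply the opening core tokens to the decoder as already generated, checking that they neither freeze a substituent nor close a position you want varied. Sample about 5,000 outputs per ligand at temperature 1.2. The evidence is limited to one series, so confirm on a subset that core retention and recall both beat canonical inputs.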